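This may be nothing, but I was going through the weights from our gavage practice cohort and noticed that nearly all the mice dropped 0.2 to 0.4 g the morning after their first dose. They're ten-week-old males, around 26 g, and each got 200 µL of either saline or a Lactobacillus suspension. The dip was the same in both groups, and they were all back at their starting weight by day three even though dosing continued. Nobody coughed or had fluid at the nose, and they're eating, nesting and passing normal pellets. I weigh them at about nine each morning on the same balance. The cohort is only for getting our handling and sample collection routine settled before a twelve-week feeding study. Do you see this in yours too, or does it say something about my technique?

That small dip is common after a first gavage and doesn't suggest poor technique. It amounts to about 1 to 1.5% of body weight, within ordinary daily variation. Nearly all the mice moving together probably reflects eating a little less after unfamiliar restraint. The matching saline group and recovery during continued dosing are both reassuring, and 200 µL is about 8 mL/kg, within the usual 10 mL/kg limit.

For the twelve-week study, a few habits will keep it out of your data:

- Handle the mice for several days beforehand and, if your protocol allows, give two or three saline doses before taking baseline weights and samples.
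- Keep the nine o'clock weighing, always before dosing, and note cage changes, which can cause similar blips.
- Give controls the same gavage schedule, dosing them first with separate equipment to avoid carrying Lactobacillus over.

Weight that keeps falling, hunching or labored breathing would warrant a prompt call to the vet, but you describe none of that. Carry on as you are.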